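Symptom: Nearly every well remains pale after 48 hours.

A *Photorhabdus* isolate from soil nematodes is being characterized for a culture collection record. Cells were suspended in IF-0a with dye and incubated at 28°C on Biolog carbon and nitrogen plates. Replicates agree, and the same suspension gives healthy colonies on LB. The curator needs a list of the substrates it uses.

Likely cause: IF-0a is reported to hinder both respiration and growth in this genus, so extra nutrients alone may not help. Tested strains also need organic nitrogen.

Remedy: Repeat in ammonium-free M9 salts at pH 6.8 with 1× Dye Mix A. Include 0.05% w/v Casamino Acids for carbon plates, or 20 mM D-mannose for nitrogen plates. A blank ammonium well does not indicate failure.

Confirmation: Few strains have been examined. Run yours in both fluids with both supplements, matching dye and inoculum. Fainter color in IF-0a points to the fluid.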